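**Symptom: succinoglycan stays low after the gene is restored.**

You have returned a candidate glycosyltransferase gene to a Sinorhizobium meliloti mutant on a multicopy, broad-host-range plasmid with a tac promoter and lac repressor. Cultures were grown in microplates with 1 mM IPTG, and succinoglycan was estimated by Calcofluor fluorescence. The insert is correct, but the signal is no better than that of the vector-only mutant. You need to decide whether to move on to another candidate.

**Possible cause.** The cells may be making too much enzyme. A tac promoter usually allows some transcription without IPTG, and across several plasmid copies this may meet the cell's needs. Strong induction can then push polymer production back down, so the right gene looks inactive. This behavior is known from very limited evidence with an arabinose vector, and its mechanism is unexplained. The following checks will show whether it applies here.

**Procedure.** Above all, assay the mutant without IPTG and induce the same construct in the parent strain.

1. Assemble parent and mutant, each with either the bare vector or the construct.
2. Keep IPTG out of the precultures, and avoid any medium ingredient known to repress your promoter.
3. Inoculate all four strains into wells with no IPTG and with 1 mM. Preferably include tenfold dilutions between them, remembering that cells may respond unevenly to low doses.
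4. Log optical density throughout. Compare fluorescence per unit of density at equivalent growth phases, since a badly delayed well is not comparable at a fixed endpoint even after normalization.
5. Work out percent rescue, 100 × (C − M)/(W − M), at zero and every other dose. Use the mutant with the construct for C, the vector-only mutant for M, and the vector-only parent for W, all at the same IPTG concentration.

**Diagnosis, in order.**

- If the IPTG-free wells show rescue in independent repeats, the gene complements, whatever happens at 1 mM.
- If the induced construct makes the parent dimmer or slower than its vector control, disregard failed rescue at that concentration.
- If rescue is incomplete and the parent is healthy, raise the IPTG. A highly expressed gene or a tight vector may require it.
- If nothing works, test a single copy with its own promoter before changing candidates.

**Afterward.** Adopt the least IPTG that gives a nearly parental signal with normal growth. Confirm with another phenotype if possible, establishing its dose separately.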